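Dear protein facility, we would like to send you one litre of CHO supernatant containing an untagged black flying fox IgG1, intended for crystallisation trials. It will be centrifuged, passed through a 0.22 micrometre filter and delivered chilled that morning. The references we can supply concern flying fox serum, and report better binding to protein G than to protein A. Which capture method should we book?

Cell debris is our usual concern with a litre of harvest, but your filtration takes care of that. We would be more cautious about references that characterise a natural assortment when the sample contains just one type. Each type can have its own binding partners, and measuring them together obscures which binds what. Your references describe all the IgG in serum, whose assortment of subclasses probably shapes the result, though this has not been shown directly. Taken at face value, they would exclude a resin that suits your antibody.

We select from the construct's subclass, and recombinant black flying fox IgG1 purifies on protein A as well as G. Please book protein A, which typically releases antibody under slightly gentler conditions. We will wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, followed by immediate neutralisation and exchange into PBS. As capacity for this antibody is not established, we will retain the flow-through until we have checked it for heavy chain.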